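An ovary from a hybrid fruit fly can look empty of early germ cells while containing them. The standard antibody against the marker Vasa recognises the melanogaster protein but not the simulans one, which may be the only version detectable at that stage.

In mixed rat brain cultures, the lectin IB4 picks out round microglia but can barely distinguish branched ones from background, so counts fall short. In both cases, a reagent trusted for a whole category responds to only part of it.

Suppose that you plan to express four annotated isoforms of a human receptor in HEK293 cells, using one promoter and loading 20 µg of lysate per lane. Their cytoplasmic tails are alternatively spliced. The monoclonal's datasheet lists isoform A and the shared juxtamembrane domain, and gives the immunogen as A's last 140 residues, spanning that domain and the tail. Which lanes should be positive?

The isoforms correspond to the two Vasa proteins or the two cell shapes. If binding needs tail sequence, some lanes may be blank despite good expression. Yet expecting only A could be wrong too, because other names may denote the same protein or share the relevant piece of tail. The datasheet cannot settle this, so make the prediction from sequence.

1. Translate every construct and group identical proteins, including those whose transcripts differ only in untranslated regions.
2. Align each against all 140 immunogen residues, dividing these into segments according to which isoforms share them.
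3. Expect bands from proteins containing the whole immunogen, and list partial matches as possible.
4. Express tagged versions separately, with an empty-vector control. Probe with the monoclonal and an anti-tag antibody from another species in two fluorescence channels. A tag-only band marks an unrecognised isoform.
5. Provisionally assign the epitope to the segment present in every recognised isoform and absent from all the others.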